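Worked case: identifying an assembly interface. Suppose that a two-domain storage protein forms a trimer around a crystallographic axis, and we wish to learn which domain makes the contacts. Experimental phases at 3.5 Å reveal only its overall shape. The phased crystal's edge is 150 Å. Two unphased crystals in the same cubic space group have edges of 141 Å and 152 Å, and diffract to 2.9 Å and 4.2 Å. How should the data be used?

Begin by asking whether the specimens are interchangeable apart from position. A jointed object packed into a much smaller space may adopt another pose, and a consensus of two poses can resemble neither.

The 141 Å cell holds 17% less volume than the phased one. If its domains have twisted, averaging through one operator might preserve one and erase the other, or blur both. Real contacts could disappear and the interface be misassigned. Twisting is the probable explanation for trouble of this kind, but cell dimensions only warn of it.

Accordingly, average first with the 152 Å crystal, accepting its lower resolution for a cell difference of only 1.3%. Build the mask around tentative helices after density modification. Keep the starting molecule in the same orientation and position relative to the symmetry axes, and refine the operator. Use the emerging secondary structure to assign the domains. Only then turn to the 2.9 Å data, placing each domain's averaged density by a separate molecular-replacement search. Verify that the pieces adjoin, calculate phases from both, and examine the threefold contacts once both domains can be built.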